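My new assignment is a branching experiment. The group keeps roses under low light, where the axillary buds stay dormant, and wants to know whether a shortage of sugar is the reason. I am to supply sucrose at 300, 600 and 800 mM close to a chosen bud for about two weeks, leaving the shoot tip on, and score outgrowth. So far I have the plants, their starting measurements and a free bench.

Most people would start by threading a cotton wick through the stem. That suits hormones and sugar up to 200 mM, but all my doses can crystallize along the fibers, even with protection from drying. I wouldn't know how much went in, so a dormant bud would tell me little. Weaker solutions would dodge the question. I need the rachis, the leaf's central stalk, sitting directly in liquid.

1. I'll prepare sucrose at 103, 205 and 274 g/L and secure a filled 1.5 mL tube beside the leaf at each target node.
2. I'll cut off every leaflet except the two nearest the stem and immerse the fresh rachis tip right away to limit air entry.
3. I'll refill often enough that the tip never surfaces, weighing tubes against an evaporation blank to follow uptake.
4. After a week, or earlier if uptake stops, I'll slice off another 0.5 cm and put the new surface straight back in.

My controls will get mannitol, which rose doesn't metabolize, through the rachis at matching osmolarity. To show that the buds can grow, another group will get 50–500 µM benzylaminopurine by wick, through a 0.5 mm hole about 5 mm below the node, with its own wick control. Any low sugar doses I add by wick must stay on a separate curve, since the wounding differs.

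To verify delivery, I'll make about 3% of the sucrose ¹³C-sucrose in extra plants and harvest the bud's internode and both neighbors on days four and eight. With R as the ¹³C:¹²C ratio, δ¹³C (‰) = (R/0.0112372 − 1) × 1000. Values above those of water-fed plants mean sugar reached the stem. To claim it entered buds, I must sample those too.

Support for all this is limited to one cultivar, and second-week delivery is unconfirmed, so I'll add a day-fourteen harvest. If sugar arrives and only the hormone releases buds, that answer holds for our light level alone.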